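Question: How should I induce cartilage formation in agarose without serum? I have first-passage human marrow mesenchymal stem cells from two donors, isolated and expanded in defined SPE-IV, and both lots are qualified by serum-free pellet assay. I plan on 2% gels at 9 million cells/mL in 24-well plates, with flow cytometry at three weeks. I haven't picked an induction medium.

Best answer: People will ask whether your donors are chondrogenic, but the pellet qualification answers that.

What it leaves open is how the cells cope with living singly. Tightly packed cells receive signals from one another and from their matrix, and losing those may make them more dependent on what you feed them. Agarose imposes that separation, so copying a pellet recipe could cost you the population you hope to measure.

The explanation is tentative, but serum-free insulin-transferrin-selenium (ITS) pellet medium can fail to keep cells like yours alive to day 10 in agarose. Its success with embedded chondrocytes is no reassurance. Carry 5% SPE-IV through the entire induction, which preserves viability and still gives differentiation.

Add it to high-glucose DMEM containing 1% ITS, 1 mM pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Replace this daily for three days, then every two to four days. Support for the exact dose is thin, so keep a few disks without SPE-IV and compare live/dead staining in undigested gels around day 10.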